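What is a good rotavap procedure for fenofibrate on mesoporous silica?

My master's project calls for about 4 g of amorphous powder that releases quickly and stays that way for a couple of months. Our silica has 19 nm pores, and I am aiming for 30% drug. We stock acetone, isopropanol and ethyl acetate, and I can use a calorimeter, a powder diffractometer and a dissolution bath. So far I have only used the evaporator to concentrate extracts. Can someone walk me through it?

The big change from concentrating extracts is that you should boil the solvent off at atmospheric pressure and save the pump for the end. The familiar 40 °C with vacuum leaves some crystals and can cost you around twenty percentage points of release. The likely explanation is that heat keeps fenofibrate dissolved long enough to be adsorbed. You cannot get that from a hot bath under vacuum, since the liquid still boils cool.

1. Pick ethyl acetate. Isopropanol tends to leave more crystals, and powder from boiling acetone can deteriorate on storage.
2. Dissolve 1.2 g of fenofibrate in 50 mL, then add 2.8 g of silica.
3. With the system vented, spin at roughly 50 rpm and set the bath high enough for boiling at 77 °C. Allow up to about half an hour for the liquid to disappear.
4. Now go below 10 mbar for 30 minutes, and afterwards measure leftover solvent. The ideal temperature for this drying is unsettled.
5. Run calorimetry and diffraction, and repeat both after storage. Melting near 80 °C points to crystals outside the pores, and melting at 60–65 °C to crystals inside. Diffraction may find traces even when calorimetry looks clean.
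6. Track dissolution under non-sink conditions for two hours, so that you catch precipitation. Nearly amorphous powders can still release very differently.
7. Adjust the loading only after getting the temperature right. Your pores should suit 20–30%. Expect crystals during storage at around 35%, and immediately at 40%.

The support for this is narrow, covering one drug and one silica at lab scale, and very slow cool evaporation is untested. To check it yourself, make a 40 °C batch too. Average the squared differences in percent released over your time points to get D, then compute f2 = 50 log10[100/√(1 + D)]. Anything below 50 indicates different profiles.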